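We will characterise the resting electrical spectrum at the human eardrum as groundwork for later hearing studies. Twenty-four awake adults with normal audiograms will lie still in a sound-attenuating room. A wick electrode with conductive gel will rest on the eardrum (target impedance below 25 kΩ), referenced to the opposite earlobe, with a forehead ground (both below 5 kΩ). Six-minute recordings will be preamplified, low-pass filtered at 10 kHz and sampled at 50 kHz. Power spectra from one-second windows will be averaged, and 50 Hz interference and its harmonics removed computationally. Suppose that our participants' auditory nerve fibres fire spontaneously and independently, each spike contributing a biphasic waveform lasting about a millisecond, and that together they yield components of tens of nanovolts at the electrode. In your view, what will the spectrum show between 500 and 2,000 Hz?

When many fibres fire independently, their spikes do not add into a recognisable waveform, but their powers do add. The summed signal looks like noise, with a spectrum shaped by that of a single spike and scaled by the total firing rate. A biphasic waveform has little net area and so contributes little at low frequencies. Its power is greatest near the reciprocal of its duration, here about 1,000 Hz, and declines above that. Because the spike is so brief, the maximum is broad.

The proposed recording should resolve it. Thermal noise from 25 kΩ is roughly 20 nV per root hertz, so neural components of tens of nanovolts in 1 Hz bins are comparable to or above that floor. Averaging about 360 windows does not remove the floor, but it reduces the scatter in each bin to roughly five percent, making an elevation across hundreds of bins clear. The filter and sampling rate comfortably cover the band.

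One might wonder whether the heartbeat or other body-wide pickup could create the same feature. Cardiac signals are much larger, but their power lies almost entirely below about 100–150 Hz, and much of the pickup is common to both ears and cancels in the differential recording. Any remainder has no means of forming a hump at 1,000 Hz. Residual muscle activity gives a falling background in this range, while mains harmonics form narrow lines that are being removed. None of these would mimic the predicted shape.

The spectrum should therefore show a broad hump rising from about 500 Hz, peaking at roughly 800–1,200 Hz and falling towards the noise floor by about 2,000 Hz. Its height will vary between participants with electrode coupling, while its position should be fairly consistent, because it is set by spike duration.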